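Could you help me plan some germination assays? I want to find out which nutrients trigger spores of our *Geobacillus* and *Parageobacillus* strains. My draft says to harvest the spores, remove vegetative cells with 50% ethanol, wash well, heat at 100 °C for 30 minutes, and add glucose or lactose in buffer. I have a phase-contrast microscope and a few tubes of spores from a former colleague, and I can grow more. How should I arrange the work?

A quick run of that draft would probably label responsive strains as unable to germinate in sugar. Ethanol and heat each activate these spores, but ethanol followed by heat leaves germination at about 5% or less. Washing in between does not prevent this, so use only one of them.

1. Find out how your colleague purified the old stocks. Do not heat-activate any that were cleaned in ethanol, and replace any with an unknown history.

2. Grow three independent preparations per strain for four days at 55 °C, and wash them in water. Harvesting after a day or two, or drifting by 5 °C, can eliminate the response. Waiting a week can cost you the lactose response.

3. Divide each preparation into four. Leave one portion untreated. Give the second 50% ethanol for one hour at 25 °C and four water washes. Heat the third at 100 °C for 30 minutes and cool it on ice. Give the fourth ethanol, washes and then heat, purely as a diagnostic.

4. Incubate every portion at 55 °C with and without 100 mM glucose, which usually works better than lactose.

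5. At zero and four hours, classify 100–150 spores, counting grey and dark ones as germinated. For a fraction p of n spores, the standard error is √[p(1−p)/n]. Anything under about 5% is below quantification.

6. If a portion fails, plate it on rich agar before calling it dead. Judge the strain from the single-treatment portions, since untreated spores should also respond poorly.

7. Adopt one activation that works, and then move on to lactose and detailed time courses.

The evidence covers few strains, and the mechanism is unproven. If you use gentler heating or longer incubations, repeat the four-way split under those conditions.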